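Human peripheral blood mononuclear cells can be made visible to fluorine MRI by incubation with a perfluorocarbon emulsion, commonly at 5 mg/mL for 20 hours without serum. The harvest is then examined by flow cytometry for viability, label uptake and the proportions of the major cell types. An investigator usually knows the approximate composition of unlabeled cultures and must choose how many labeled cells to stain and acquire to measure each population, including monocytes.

It is tempting to carry over the unlabeled frequencies and add a two- to fourfold margin. For monocytes this can fall far short, because labeling can lower the measured CD11b+CD14+ fraction by roughly an order of magnitude. Ultra-low-attachment flasks and gentle scraping do not reliably prevent this, and viability, uptake and T cell stimulation may all remain satisfactory. Increased adherence and internalization of CD14 are possible explanations, but neither is proven.

Begin by measuring the baseline in unlabeled cells cultured and harvested identically. Multiply it by 0.06–0.12 to forecast the labeled frequency. A baseline of 3%, for example, predicts about 0.2–0.4%.

Next, size the acquisition with a slightly more cautious factor:

Live events = target monocyte count / (baseline fraction × 0.05).

A target of 900 monocytes at this baseline requires 600,000 live events. Divide by viability and by the fraction surviving staining and gating. If these are 0.90 and 0.60, stain a little over 1.1 million cells. Where possible, let the monocyte count end the acquisition.

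These factors rest on sparse evidence. Run paired cultures from several donors, reproducing any transport delay, and replace 0.05 with a value just under the lowest labeled-to-unlabeled ratio.

Treat monocyte recovery as its own quality check by comparing absolute yields as well as percentages. Inspect the emptied flasks and stain whatever a further cold EDTA rinse releases. Also identify monocytes independently of CD14, using CD33 or CD64 with HLA-DR. Monocytes on the plastic point to adherence, whereas normal numbers with dim CD14 point to marker loss. No harvesting fix has been validated. When cells are truly lost, extra events improve precision but cannot make the remainder representative.

The allowance should not be extended to lymphocytes, which shift modestly, or to total CD11b+ and CD11b+CD16+ cells, which behave inconsistently. Purified monocytes, shorter incubations and other labels each require their own pilot.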